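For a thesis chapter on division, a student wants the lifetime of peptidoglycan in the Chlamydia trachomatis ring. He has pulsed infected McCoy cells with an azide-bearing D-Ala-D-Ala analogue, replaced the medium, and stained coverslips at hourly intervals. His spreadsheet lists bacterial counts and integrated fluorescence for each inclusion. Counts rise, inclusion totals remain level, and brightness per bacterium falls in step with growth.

Each inclusion holds N bacteria sharing an amount of wall label L. With generation time g, N = N₀·2^(t/g). Label is removed at rate kL and added at rate I from any probe that the wash left inside. For roughly constant I, solving dL/dt = I − kL gives

L(t) = I/k + (L₀ − I/k)·exp(−kt).

When turnover is fast, L soon reaches I/k, so brightness per bacterium becomes

L/N = [I/(kN₀)]·2^(−t/g).

A permanent wall with no resupply gives L/N = (L₀/N₀)·2^(−t/g). The shapes are identical, so no growth correction can recover k. A lifetime of minutes can pass for hours.

Only with I = 0 does the solution become a pure decay. Allowing for residual signal C, it reads L(t) = A·exp(−kt) + C. Competing D-Ala-D-Ala lowers I only slightly, so the student must inhibit synthesis.

First, he establishes that 125 µM MP265, which reversibly inhibits MreB, prevents labeling during a pulse. A β-lactam would leave incorporation running, and D-cycloserine would raise it by depleting native dipeptide.

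Second, he pulses and washes fresh cultures and chases them with MP265, vehicle or excess D-Ala-D-Ala. He fixes coverslips at 0, 5, 15, 30, 45 and 60 minutes and each hour thereafter.

Third, he fits background-subtracted inclusion totals from the MP265 arm and calculates the half-life, ln(2)/k.

Fourth, he tests the prediction that L climbs again when I resumes. He withdraws the drug from extra wells at one hour and fixes them after 30 and 60 probe-free minutes. Recovery demonstrates a reservoir, although it cannot separate storage from recycling.

Finally, he checks by counterstain and viability assay that the bacteria remain present and alive, and repeats the block with the more toxic A22 at 75 µM. Because either drug could change degradation itself, his chapter should state that k was measured with synthesis arrested.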